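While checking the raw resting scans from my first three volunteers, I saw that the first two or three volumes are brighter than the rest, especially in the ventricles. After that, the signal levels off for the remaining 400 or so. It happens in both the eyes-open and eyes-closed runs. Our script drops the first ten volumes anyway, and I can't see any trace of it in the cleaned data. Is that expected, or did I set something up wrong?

That's expected, and you haven't set anything up wrong. The first volume starts with fully relaxed magnetisation, so it gives the most signal. Later pulses arrive before it has fully recovered, and the signal settles to a steady state over a few seconds. CSF has a long T1 and recovers slowest, which is why the ventricles show the biggest drop, whether eyes are open or closed.

Dropping ten volumes comfortably covers the two or three you're seeing. Just make sure any motion regressors or physiological recordings are trimmed to match, and carry on scanning.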